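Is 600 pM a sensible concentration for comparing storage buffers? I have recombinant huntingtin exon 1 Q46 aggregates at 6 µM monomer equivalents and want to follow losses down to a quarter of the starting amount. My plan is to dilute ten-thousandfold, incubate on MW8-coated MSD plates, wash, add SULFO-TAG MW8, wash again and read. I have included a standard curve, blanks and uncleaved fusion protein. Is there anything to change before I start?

Diluting heavily is the usual approach, and its flaw is that it can put aggregates below what the assay detects. That happens with MW8/MW8 TR-FRET, which is read with unbound label still present and needs roughly 40 nM monomer equivalents. In that format you would work at several hundred nanomolar.

You are capturing on MSD plates and washing, however, so the problem does not arise. Electrochemiluminescence with this pair reaches about 20 pM and covers four or more log units. A quarter of 600 pM is 150 pM, which leaves a margin of about sevenfold. Raising the concentration could actually hurt, because unaggregated protein starts to register at around 1–20 nM.

Go ahead as planned. Resuspend the stocks, make two successive hundredfold dilutions in buffer containing albumin and Tween-20, and read the samples against your standard curve. Run the uncleaved control at the same concentration. Exact limits vary between preparations, so check on that curve that 150 pM lies well above the blank mean plus three standard deviations.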